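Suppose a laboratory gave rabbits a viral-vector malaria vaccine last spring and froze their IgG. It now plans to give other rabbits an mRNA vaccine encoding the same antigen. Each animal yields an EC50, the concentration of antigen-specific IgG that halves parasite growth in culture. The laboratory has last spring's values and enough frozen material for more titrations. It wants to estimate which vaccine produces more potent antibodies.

Write log EC50 = vaccine + cohort + assay run + noise. Subtracting last spring's mean leaves all three systematic differences. Re-assaying frozen IgG alongside cancels the run term, but leaves vaccine plus cohort. The cohort term can be two- to threefold, on limited evidence. To cancel it, randomize one batch between both vaccines and immunize and assay them together. Exponentiating their mean log difference then estimates the vaccine ratio.

The archive lets you check the other terms. Repeated minus original values estimates drift or storage damage. If that is negligible, fresh vector group minus re-assayed archive estimates cohort or lot effects.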